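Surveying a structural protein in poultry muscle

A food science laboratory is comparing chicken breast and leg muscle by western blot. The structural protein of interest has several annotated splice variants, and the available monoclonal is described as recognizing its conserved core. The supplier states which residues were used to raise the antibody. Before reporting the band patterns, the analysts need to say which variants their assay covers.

Compare every variant's protein sequence with the full immunizing fragment before assigning any band. A description such as "conserved core" may cover only part of that fragment. If the remainder includes an alternative exon, the antibody could bind there and overlook variants whose core is intact.

Begin by pooling database entries that encode the same protein, as no antibody can distinguish them by sequence. Align the remaining proteins to the fragment, and mark blocks according to which variants carry them. Include partly shared tails. Variants carrying every block should be detected, while those carrying only some are uncertain.

Resolve the uncertainty by expressing each variant with a tag that survives processing, including an empty-vector lane. Image the monoclonal and an anti-tag antibody from a different host in separate channels on one blot. Overlapping signals establish recognition, whereas tag signal alone reveals a variant the survey would miss. The probable binding site is the block carried by all the recognized variants and none of the others. If everything reacts, it can be placed no more precisely than the shared sequence.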